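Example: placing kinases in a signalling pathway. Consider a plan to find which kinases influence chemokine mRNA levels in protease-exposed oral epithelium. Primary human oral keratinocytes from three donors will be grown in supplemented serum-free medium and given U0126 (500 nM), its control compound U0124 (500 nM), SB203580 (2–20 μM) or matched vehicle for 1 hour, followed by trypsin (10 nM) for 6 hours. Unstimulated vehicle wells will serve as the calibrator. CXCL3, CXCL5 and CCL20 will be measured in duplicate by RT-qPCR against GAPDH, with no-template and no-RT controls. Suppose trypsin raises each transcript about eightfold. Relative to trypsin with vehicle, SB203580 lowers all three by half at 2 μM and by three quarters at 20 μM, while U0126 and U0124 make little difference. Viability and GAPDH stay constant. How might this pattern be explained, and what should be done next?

Trypsin can activate PAR2 on keratinocytes, triggering kinase pathways that control chemokine transcription and mRNA stability. SB203580 inhibits p38α and p38β, while U0126 inhibits MEK1/2 upstream of ERK, and U0124 is its inactive analogue. With unstimulated cells set to 1, trypsin raises each transcript to about 8, and SB203580 brings that down to about 4 and 2.

Could the inhibitor merely be removing baseline expression? That contributes only 1 unit, so even eliminating it could not explain losses of 4 and 6 units. The drug might reduce basal and stimulated expression proportionally, for example by shortening mRNA half-life, but its target would still be influencing chemokine levels in protease-exposed cells, which is the question being asked. Constant viability and GAPDH argue against toxicity or a normalisation artefact.

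The pattern is best explained by p38 activity supporting the levels of all three transcripts during trypsin exposure. The halving at 2 μM is the stronger evidence, since SB203580 is less selective at 20 μM. There is no sign of a MEK–ERK contribution at the U0126 dose used.

The next step is to confirm the p38 assignment with a structurally unrelated inhibitor or p38α knockdown. Measuring phosphorylation of p38, its downstream target HSP27, and ERK shortly after adding trypsin will show which pathways are activated and whether each inhibitor blocked its target. An mRNA decay experiment can then test whether p38 acts by stabilising the transcripts.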